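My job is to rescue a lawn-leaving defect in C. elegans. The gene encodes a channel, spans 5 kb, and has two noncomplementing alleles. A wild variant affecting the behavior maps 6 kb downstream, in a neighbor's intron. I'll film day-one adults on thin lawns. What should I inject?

I have to draw boundaries around a gene, and my only landmark is a difference between strains. Such a landmark shows one place that matters, while saying nothing about necessary sequence that never varies.

If I cloned from a short promoter through that intron, I might omit distant control regions on either side. The worms would stay mutant, and I could wrongly drop the channel.

Rescue can take far more DNA than the mapped region, so I'll begin wide. My first mixture will hold overlapping fosmids, which can recombine in the array, at about 10 ng/µL each with a fluorescent marker. As a rough guide they should cover 25–40 kb on both sides, including the whole neighbor. I'll compare them with each fosmid alone, a compact construct and marker alone, assaying three lines per mixture three times. If only the combination works, I'll shorten it from each end.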